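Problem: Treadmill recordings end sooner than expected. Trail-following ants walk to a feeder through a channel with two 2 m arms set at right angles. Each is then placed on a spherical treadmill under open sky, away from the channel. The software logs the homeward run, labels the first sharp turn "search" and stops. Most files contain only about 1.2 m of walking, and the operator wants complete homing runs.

Likely cause: The software may be stopping when the ant switches to the second arm's direction. That switch needs no pheromone or familiar view, and can come after roughly 40–80% of the first arm's length.

Remedy: Disable the automatic stop and record for five minutes. Measure each post-turn heading from the turn itself, and apply a Rayleigh test across ants. Clustering around the second arm's inbound bearing supports retracing, despite the short run. Scatter is consistent with search. Evidence is limited, so check your rig using ants from a straight channel too.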